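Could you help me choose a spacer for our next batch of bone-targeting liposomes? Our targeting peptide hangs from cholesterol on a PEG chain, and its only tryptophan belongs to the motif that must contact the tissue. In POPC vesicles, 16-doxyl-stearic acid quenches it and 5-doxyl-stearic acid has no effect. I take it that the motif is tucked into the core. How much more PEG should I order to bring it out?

Assigning tryptophan to the stronger quencher's depth is customary, but here it could have you redesigning a motif that is already exposed. The 16-doxyl group probably bends back to the interface, so its quenching alone establishes no depth.

Hold the order. Verify binding with di-8-ANEPPS, because unattached peptide also appears exposed. Then measure acrylamide quenching and emission spectra in buffer and on liposomes. If bound peptide stays readily quenched without a blue shift, burial gives you no reason to lengthen the spacer. Redesign for burial only if strong protection and spectral changes agree.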